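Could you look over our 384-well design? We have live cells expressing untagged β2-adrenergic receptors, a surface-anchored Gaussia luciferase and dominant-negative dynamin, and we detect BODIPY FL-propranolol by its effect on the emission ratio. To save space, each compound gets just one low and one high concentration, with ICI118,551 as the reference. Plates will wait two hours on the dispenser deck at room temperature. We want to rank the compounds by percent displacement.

A quick ranking could score your potent reference as inactive at its low dose, or even as an enhancer of binding. At room temperature, a little ICI118,551 raises this bystander BRET signal, and two concentrations cannot reveal the shape of that hump. The readout depends on how many receptors are at the surface as well as how many hold tracer. Your dynamin mutant leaves delivery open, which is a plausible but untested explanation.

Move the two-hour incubation onto ice, where ICI118,551 competes normally. Use 300 nM tracer in HEPES-buffered saline, with tracer-free, tracer-only and saturating-competitor wells on every plate. Add 5 µM native coelenterazine and read 530/480 nm promptly without washing, since small wells warm quickly. From these ratios, calculate displacement as 100 × (tracer-only − sample)/(tracer-only − tracer-free), keeping negative values.

The effect is established only for this receptor and competitor, so first run full curves of representative compounds both cold and warm. A rise confined to warm plates favors ice. If it survives chilling, check for optical interference in cells without transfected receptor. Confirm that longer cold incubation leaves the IC50 values unchanged.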